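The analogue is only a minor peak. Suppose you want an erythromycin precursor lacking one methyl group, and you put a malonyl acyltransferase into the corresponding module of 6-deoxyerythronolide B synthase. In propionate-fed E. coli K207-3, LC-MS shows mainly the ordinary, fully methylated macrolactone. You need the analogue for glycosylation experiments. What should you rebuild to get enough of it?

Rebuilding the synthase now could mean replacing a domain that works. In this host on propionate, malonyl-CoA supply can limit desmethyl product so severely that the methyl product dominates. This is known for a shortened pikromycin synthase and has not been established for yours, so check with a feeding comparison.

Start by integrating the Rhizobium trifolii malonate importer and ligase genes, matC and matB, under lacUV5 downstream of ompW. Keep biotin available, because the other modules depend on propionyl-CoA carboxylase. Grow six EZ-rich cultures at 37 °C to an OD600 of about 0.6, cool to 18 °C, and add 0.1 mM IPTG and 20 mM propionate. Give three of them 20 mM neutral disodium malonate. Quantify both macrolactones after six days.

If the parent compound merely declines, examine growth and methylmalonyl-CoA supply. If the profile stays the same, measure malonyl-CoA, and revisit the enzyme only if that has risen. Otherwise, adjust MatBC expression or dose. If the analogue gains in both titre and proportion, keep your construct and prepare the glycosylation substrate with malonate in the feed.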